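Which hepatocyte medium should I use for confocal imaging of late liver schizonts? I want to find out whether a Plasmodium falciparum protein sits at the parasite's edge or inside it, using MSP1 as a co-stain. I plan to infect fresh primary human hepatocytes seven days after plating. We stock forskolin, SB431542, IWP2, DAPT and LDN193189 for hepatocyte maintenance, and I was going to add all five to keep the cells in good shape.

**Best answer:** You need large, mature parasites. In week-old primary human hepatocytes, that cocktail poorly supports both the size and number of P. falciparum schizonts, even though IWP2, SB431542 and DAPT each help alone.

Start with serum-free Williams' E plus B27, and pick one additive for your readout. Someone counting parasites would choose either SB431542 (10 µM) or DAPT (5 µM). IWP2 increases schizont size and the maturation marker MSP1, which suits your co-stain. Leave out the other four compounds and grow your imaging cultures with 0.5 µM IWP2.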